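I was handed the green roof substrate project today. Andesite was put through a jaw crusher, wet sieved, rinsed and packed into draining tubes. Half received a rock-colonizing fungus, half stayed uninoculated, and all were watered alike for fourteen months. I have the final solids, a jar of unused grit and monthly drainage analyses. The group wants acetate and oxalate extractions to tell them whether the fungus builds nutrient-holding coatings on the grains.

What catches my eye is that the grit in the jar was crushed but never leached for months. Rinsing leaves microfractures and some fines, so it could easily yield more than the weathered grains. If I subtract it, I get coating growth minus lost initial reactivity, and I might report a loss where coatings really formed.

My reference has to be the uninoculated tubes, which had the same watering. I'll extract everything identically and get moles per tube from blank-corrected molarity times extract volume times the ratio of tube contents to subsample, both by dry mass. Then I'll take the inoculated mean minus the uninoculated mean, with uncertainty from the replicates. That gives only a relative fungal effect. The jar values go alongside, labeled acetate-extractable and oxalate-extractable like the rest.

The crushing explanation is an inference, so I'll see whether the drainage shows an early solute pulse consistent with it. Before writing "coatings," I need surface images and extract ratios checked against the primary minerals and glass. Otherwise, final pools are just upper bounds on recoverable secondary material.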